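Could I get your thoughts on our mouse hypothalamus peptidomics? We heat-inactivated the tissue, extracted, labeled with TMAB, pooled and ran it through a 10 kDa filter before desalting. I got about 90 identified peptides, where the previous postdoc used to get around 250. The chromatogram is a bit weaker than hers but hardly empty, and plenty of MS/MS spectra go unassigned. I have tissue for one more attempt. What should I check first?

Check your existing data for unexpected mass shifts before using more tissue. Reasonable signal with many unassigned spectra suggests the peptides are there in forms your search misses.

1. Search one of her raw files with your settings. If it also gives about 90, fix the search: no enzyme specificity, correct TMAB masses, amidation, acetylation and pyroglutamate. TMAB readily loses trimethylamine (59 Da for D0), so ask whether she assigned spectra manually.
2. If her file searches well, run an open search on yours. Missing tags indicate hydrolyzed reagent or low pH, so use dry reagent and maintain pH 9.5. Extra tags on tyrosine call for fresh hydroxylamine. You didn't mention that step, and if it was skipped, it is my first suspect. Contaminated TMAB can also iodinate tyrosine or histidine (+125.90 or +251.79 Da) and cyanylate cysteine (+25.00 Da), so replace it if these are prominent. Losses can differ between tags, so by default leave peptides with these residues out of quantification, even their unmodified forms.
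3. Compare mass errors and fragment quality with hers. Recalibrate if masses have drifted, and prewash the filters if you see polymer ladders spaced 44 Da apart.
4. Look at what you identified. Mostly abundant protein fragments suggests slow or incomplete heating, while missing long, hydrophobic peptides suggests filter or desalting losses.

If any sample remains, reinject it, after hydroxylamine treatment and desalting if needed. Then rehearse the whole procedure on spare brain tissue, and commit the hypothalami only once that works.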